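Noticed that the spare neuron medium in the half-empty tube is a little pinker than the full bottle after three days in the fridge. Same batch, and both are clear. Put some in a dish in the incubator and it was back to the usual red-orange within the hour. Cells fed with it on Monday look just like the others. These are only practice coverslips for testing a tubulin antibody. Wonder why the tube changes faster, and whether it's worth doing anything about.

This is just CO2 escaping, and the medium is fine to keep using. It is buffered with bicarbonate, so as dissolved CO2 leaves, the pH rises and the phenol red turns pinker. My half-empty tube has much more air per milliliter of medium than the full bottle, so it loses more CO2 into that space, and each opening swaps in fresh air. Its cap may also seal less tightly.

The dish was the only test I needed. Going back to red-orange in the incubator shows that the shift reverses, and with clear medium and Monday's cells looking normal, I have no reason to remake anything or doubt the coverslips.

A few easy habits will help when I get to cultures that matter more:

1. I can keep spare medium in a tube that it nearly fills, with the cap tight, so there is little room for CO2 to escape into.
2. Before feeding, I can put just the amount I need in the incubator for 30 to 60 minutes, in a dish or loosely capped tube. That restores pH as well as temperature, which a water bath won't do. A deep tube takes longer than a shallow dish.

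I'd only discard it if it turned cloudy, went yellow without cells, or stayed pink-purple after equilibrating. For now, I'll use up the tube and get on with the tubulin staining.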